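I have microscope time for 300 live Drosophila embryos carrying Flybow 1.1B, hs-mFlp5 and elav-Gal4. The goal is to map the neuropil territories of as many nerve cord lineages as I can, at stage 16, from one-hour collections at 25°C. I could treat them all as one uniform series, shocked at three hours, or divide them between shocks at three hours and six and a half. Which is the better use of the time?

The uniform series is attractive, but it assumes that every progenitor is equally open to labeling at one instant, although they develop at different times. If readiness comes with development, a fixed pulse keeps selecting the same subset. A larger sample then mostly buys duplicates.

For me, the favored subset would be the early-delaminating neuroblasts. Roughly six of the thirty or so lineages turn up in useful numbers only after a later shock. Their territories would be thin or blank on my map, and I might assign shared regions entirely to their neighbors.

I'll divide the embryos. Flybow recombination apparently takes place once a neuroblast has delaminated, often after its first division, so shocking the neuroectoderm doesn't ensure that all its descendants inherit a color. The three-hour cohort covers stages 5–8, and the other covers stage 11. Each gets one shock, beginning with 28 minutes at 37°C.

I'll draw early lineages from the first cohort only, because by stage 11 they have already made several progeny. Even the best clones will often omit first-born neurons, so I'll treat each territory as a minimum and compare it with dye-labeled references to see which projections are absent.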